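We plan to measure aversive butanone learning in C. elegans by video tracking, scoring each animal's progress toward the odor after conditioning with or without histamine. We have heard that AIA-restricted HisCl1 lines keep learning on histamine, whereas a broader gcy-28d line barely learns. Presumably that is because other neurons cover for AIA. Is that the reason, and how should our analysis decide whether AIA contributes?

We expect the same split in tracked animals. Its cause is unsettled: other neurons may need silencing together with AIA, or restricted drivers may silence AIA less fully. Normal learning in restricted lines will therefore not exclude AIA.

Our primary comparison will be gcy-28d::HisCl1 with and without AIA-directed knockdown, using sense and antisense HisCl1 RNA from the long ins-1 promoter. Parallel knockdown of coexpressed GFP will check for spread. We will score learning as mock-trained minus trained progress toward butanone. If knockdown restores learning despite histamine during conditioning, we will conclude that AIA contributes.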